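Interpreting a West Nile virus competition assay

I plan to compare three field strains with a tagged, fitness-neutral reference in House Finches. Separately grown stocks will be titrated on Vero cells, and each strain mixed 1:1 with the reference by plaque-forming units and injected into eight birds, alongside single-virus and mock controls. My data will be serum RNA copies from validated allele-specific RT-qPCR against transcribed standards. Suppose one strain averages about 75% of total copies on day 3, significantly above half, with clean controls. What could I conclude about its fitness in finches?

Fitness in a competition is read from the change in the ratio of the two viruses, so the meaning of 75% depends on where the strain started. You will set the mixture in plaque-forming units but read the outcome in RNA copies, and nothing in the plan establishes that the starting share in copies is 50%.

Could that gap be large enough to matter? A 75% share is only a 3:1 ratio. Separately grown stocks can differ severalfold in genomes per plaque-forming unit, depending on the strain, harvest time and handling, and each plaque titre can itself be off by roughly twofold. Inert genomes would mostly be gone by day 3, but particles that fail to form a Vero plaque may still infect a finch, and any titration error changes the real dose. An equally fit strain could therefore enter at about 3:1 and simply stay there.

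The significance test does not exclude this, because all eight birds receive the same mixture and share any imbalance in it. The reference's neutrality and the validated assay do not exclude it either, and the single-virus controls do not reveal the mixture's composition.

Keep an aliquot of each inoculum and measure it with the same RT-qPCR. Then divide each bird's day 3 strain-to-reference ratio by the input ratio, and test the logarithms against zero. An input near 50% would make your result about a threefold enrichment, an input near 75% would indicate no change, and an input near 90% would suggest a disadvantage. Earlier serum samples would help by showing whether the ratio moves during replication.

As planned, you could conclude that the strain makes up most of the serum viral RNA on day 3, but not that it is fitter in finches.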